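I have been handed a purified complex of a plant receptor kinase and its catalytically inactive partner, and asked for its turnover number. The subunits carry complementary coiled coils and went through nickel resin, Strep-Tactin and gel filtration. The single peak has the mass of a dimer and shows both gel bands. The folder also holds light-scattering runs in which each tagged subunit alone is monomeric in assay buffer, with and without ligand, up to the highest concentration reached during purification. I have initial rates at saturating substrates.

Before dividing rate by concentration, I should ask what else could be in that peak. Trouble arises when one subunit forms a stable homodimer that competes with a weak heterodimer, as ligand-bound EGFR does when paired with HER2. Coiled coils, two affinity steps and gel filtration can then leave about half the dimers as homodimers, with both bands still on the gel. For that pair I would measure the subunit ratio first. I would also try replacing EGFR's dimerization arm, which disrupts its homodimer while sparing HER2 binding and phosphorylation.

Here, however, each subunit stays monomeric on its own. Those runs used the actual constructs, included ligand and covered every concentration the sample has seen. There is no competing homodimer, so a dimer-sized peak containing both proteins is the heterodimer.

I can go ahead without mutants or a mixture correction. I will subtract the no-enzyme blank, confirm that the rates are linear and divide by the molar concentration of complex. I will report the result, with its replicate error, as the turnover number of the tethered heterodimer.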